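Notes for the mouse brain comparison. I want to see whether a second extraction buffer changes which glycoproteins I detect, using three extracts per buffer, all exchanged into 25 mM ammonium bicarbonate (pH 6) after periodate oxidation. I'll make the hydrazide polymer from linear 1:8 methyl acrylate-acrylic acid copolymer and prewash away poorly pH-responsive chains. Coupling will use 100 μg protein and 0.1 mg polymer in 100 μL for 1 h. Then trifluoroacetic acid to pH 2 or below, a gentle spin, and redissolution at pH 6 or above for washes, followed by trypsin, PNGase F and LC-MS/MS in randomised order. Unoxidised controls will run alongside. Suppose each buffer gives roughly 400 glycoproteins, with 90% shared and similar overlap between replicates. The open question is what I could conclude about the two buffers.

The useful yardstick is how well extracts made with the same buffer agree. LC-MS/MS misses some low-abundance peptides in every run, so even identical preparations give slightly different lists. With roughly 400 glycoproteins per buffer and 90% shared, about 40 on each list are unmatched. Replicates disagree by a similar amount, so changing the buffer adds no evident variation.

Could the capture step be making different extracts look alike? Hydrazone bonds can hydrolyse in acid, and I take the polymer to pH 2 or below at each precipitation. For that to erase a real difference, it would have to remove preferentially the glycoproteins that distinguish the buffers, or leave so little that only a few dominant proteins were seen. The acid exposure lasts only for precipitation and a spin, glycoproteins are often tethered at several points, and both groups get the same treatment. Recovering about 400 from each also argues against severe loss. It may cost some yield, but it is unlikely to produce this agreement.

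The rest of the design supports a fair comparison. Exchanging every extract into the same coupling solution limits effects of the original buffer on capture, and prewashing removes polymer chains that would fail to precipitate. Randomised order keeps instrument drift from tracking buffer, while the unoxidised controls let me exclude identifications that do not depend on glycan capture. Since I load equal protein and compare identifications, the result describes which glycoproteins are detected, rather than yield per milligram of brain.

I could conclude that the two buffers give essentially the same detectable glycoprotein set at this depth, with no difference beyond ordinary replicate variation. Either is suitable for this workflow, and I can choose on cost and convenience.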